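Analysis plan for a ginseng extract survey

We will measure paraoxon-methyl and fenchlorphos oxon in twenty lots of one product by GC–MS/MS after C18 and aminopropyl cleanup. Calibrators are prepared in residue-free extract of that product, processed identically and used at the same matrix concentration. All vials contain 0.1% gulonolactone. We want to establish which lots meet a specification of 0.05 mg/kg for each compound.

Concentrations will be read directly from the calibration curves. These two oxons can appear at about half their true level when herbal samples are compared with standards in solvent, possibly because gulonolactone and matrix together suppress their response. Our calibrators contain the same matrix and protectant as the samples. Any such suppression therefore affects both and is already compensated.

The usual procedure applies.

1. We will confirm linearity over a range bracketing 0.05 mg/kg, including the lowest level we intend to report.
2. Each batch will include a blank and triplicate pre-extraction spikes at the specification, since calibrators made after cleanup do not account for preparation losses. Acceptance requires 70–120% recovery and an RSD of 20% or less.
3. We will confirm identity by retention time and ion ratios.
4. We will compare each result with the full specification under the laboratory's normal uncertainty rule.

No multiplier will be applied, because that would correct the same effect twice. With acceptable controls, a lot reading 0.03 mg/kg will be reported at that value and will pass.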